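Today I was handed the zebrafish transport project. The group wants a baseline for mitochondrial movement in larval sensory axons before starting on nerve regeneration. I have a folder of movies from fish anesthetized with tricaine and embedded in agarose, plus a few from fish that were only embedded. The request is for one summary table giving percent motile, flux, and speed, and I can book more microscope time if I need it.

My first impulse is to average the folder, but that assumes the drug leaves transport alone. In C. elegans touch neurons, 3 mM levamisole about doubles the moving fraction, even with the same membrane holding the worm, while anterograde speed drops by around a quarter. So I cannot even assume that a bias would point the same way in every column. That evidence is slim, the mechanism is unknown, and tricaine in fish may behave quite differently. I need my own calibration.

First, I will set up larvae of one stage with mechanical restraint alone, tricaine with minimal mounting, and restraint plus tricaine, provided our animal protocol allows it. The restraint must be identical, including pressure if I use a chip. Should the combined group follow the tricaine group, I will attribute any difference to the drug. Should it follow restraint alone, I will examine the mounting.

Next, I will settle on one axonal region, movie length, and threshold. I can try at least 0.6 μm across five frames at three frames per second. Undrugged fish may twitch, so I must check that stationary mitochondria stay below that cutoff and that dim movers show up equally well everywhere.

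For each fish, I will calculate movers over total. Flux per hour per 100 μm will be 100 times the movers, divided by the product of hours and micrometers observed. Flux and speed each get anterograde and retrograde columns.

I will test the per-fish fractions with ANOVA and corrected pairwise comparisons. Fifteen fish per group is a starting guess, and pilot variance will tell me how many the noisier flux measure needs.

Finally, I will favor drug-free recordings for the baseline and any turnover estimates, noting that restrained fish may differ from swimming ones. The regeneration work will need anesthesia, so its controls get the same dose and exposure. The two existing movie sets stay separate.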